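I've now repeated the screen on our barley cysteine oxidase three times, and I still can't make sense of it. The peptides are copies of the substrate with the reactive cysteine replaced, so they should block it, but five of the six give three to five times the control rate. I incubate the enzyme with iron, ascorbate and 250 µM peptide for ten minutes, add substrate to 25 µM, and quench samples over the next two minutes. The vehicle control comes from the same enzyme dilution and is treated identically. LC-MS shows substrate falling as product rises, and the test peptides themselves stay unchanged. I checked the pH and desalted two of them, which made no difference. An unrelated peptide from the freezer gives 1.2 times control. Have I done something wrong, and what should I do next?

Your measurements are probably right. My best bet is the preincubation. Unreactive substrate mimics can prime a plant cysteine oxidase, probably by leaving it in a more active conformation after substrate displaces them, which can mask inhibition. The unrelated peptide's small effect fits this, but it needs checking for barley.

Alternatively, the control loses activity while the peptides protect the enzyme, since iron, ascorbate and oxygen generate damaging oxidants.

To separate these, preincubate for 0, 2, 5 and 10 minutes with vehicle or one active peptide. Include a ten-minute sample that receives peptide only with the substrate, which should reduce the enhancement either way. Priming predicts absolute rates rising above that of freshly diluted enzyme. Protection predicts a falling control rate and a slower fall with peptide.

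If the control decays, repeat without iron and ascorbate until the start, and separately with about 0.1 mg/mL catalase. Rescue by either points to oxidation, provided BSA doesn't match the catalase. Otherwise, suspect unfolding or sticking, and try 0.1 mg/mL BSA and low-binding tubes. If late peptide still stimulates strongly, titrate it at several substrate concentrations.

For the next screen, premix peptide with substrate and start with enzyme, adding fresh iron and ascorbate just beforehand. Call inhibitors and run dose-response curves in this order, testing preincubation separately, with vehicle and unrelated-peptide controls for both. Some enhancement can remain, so an unchanged rate doesn't exclude binding. Keep substrate at or below Km and conversion under about 20%. Take the peptides up to 1 mM if soluble, because replacing the iron-binding cysteine may have weakened their affinity considerably.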